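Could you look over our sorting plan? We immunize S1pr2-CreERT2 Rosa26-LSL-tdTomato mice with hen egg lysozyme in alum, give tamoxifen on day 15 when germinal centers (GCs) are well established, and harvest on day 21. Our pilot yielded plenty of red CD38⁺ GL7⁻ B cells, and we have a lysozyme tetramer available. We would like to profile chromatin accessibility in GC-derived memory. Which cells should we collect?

Sorting all the red memory cells would give you a blended profile, with perhaps half the material coming from cells that never entered a GC. Your driver also labels activated B cells that become memory directly, and this continues well past day 15. Your tetramer could enrich those cells, while a switched-only gate would cost about half of your target.

I would distinguish them by how much they have divided.

1. Generate S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, Col1a1-tetO-H2B-mCherry mice. You must replace tdTomato because its emission overlaps with mCherry.
2. On day 12, give 2 mg doxycycline intraperitoneally and begin six days of drinking water containing 1 g/L doxycycline and 5% sucrose. From then on, mCherry halves at each division.
3. Keep your day 15 tamoxifen gavage and day 21 harvest.
4. Use B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710. Reserve near-infrared for dead cells, CD4, CD8, NK1.1, and F4/80.
5. From live, dump-negative singlets, take B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ events.
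6. Draw the mCherry boundary for each animal between its bright follicular cells and dim CD38⁻ GL7⁺ CD95⁺ GC cells. Dim means four or more divisions.
7. Sort dim memory as your target and bright memory as the GC-independent comparator, ignoring isotype and tetramer binding.

Experience in other labs is mixed, so validate this before making libraries. Look for almost uniformly dim GC cells, hardly any switching in bright memory, and more mutations, CD80, and PD-L2 in dim memory. Even then, write "predominantly GC-derived," since extrafollicular proliferation also dims cells.

If the breeding is beyond your means, sort tdTomato⁺ IgM⁻ IgD⁻ memory from your present line and confine your claims to switched memory.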